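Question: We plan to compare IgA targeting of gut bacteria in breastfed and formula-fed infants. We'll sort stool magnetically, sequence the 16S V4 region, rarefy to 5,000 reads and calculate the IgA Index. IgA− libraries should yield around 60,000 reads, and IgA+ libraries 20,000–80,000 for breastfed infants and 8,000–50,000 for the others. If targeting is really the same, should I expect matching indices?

Best answer: Your groups will differ in how they are measured, as well as in diet. Whenever a score responds to some side property of the samples, groups that differ in that property can separate without differing in what you care about. Food scientists meet this when a protein gel crushes easily and they blame its network, although trapped air is probably responsible.

Your side property is the balance of reads within each pair, which will be more lopsided in formula-fed infants. Denoising may discard more rare variants from shallow libraries, and subsampling couldn't bring them back. If so, rare taxa would look less coated in those infants, and you would credit breast milk. That mechanism is only plausible, and neither direction nor size is established.

So don't count on a match. The IgA Index can depend on the raw depth difference between fractions even after equal rarefaction. Before rarefying, record rel_depth = log2(IgA+ reads / IgA− reads) for every infant and plot it by diet. Test it and batch by PERMANOVA on Euclidean distances between index profiles. Then fit each taxon as index ~ diet + rel_depth + batch + age + sex, controlling the false discovery rate. Report results with and without rel_depth, and distrust hits that disappear when it goes in.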